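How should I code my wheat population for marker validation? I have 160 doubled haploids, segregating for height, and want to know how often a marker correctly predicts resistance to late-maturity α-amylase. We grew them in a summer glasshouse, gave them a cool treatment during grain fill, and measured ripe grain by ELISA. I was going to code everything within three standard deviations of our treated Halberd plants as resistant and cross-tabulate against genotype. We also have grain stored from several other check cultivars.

Each of your readings comes from a genotype responding to its whole temperature history. Steady warmth suppresses the enzyme in gibberellin-insensitive semi-dwarfs, whereas a cool shock after warmth can boost it and change the order of lines. Even tall standards with 7B (LMA-1) resistance, including Halberd, can respond. If yours did, you would code susceptible lines as resistant and judge the marker against wrong labels. Using Halberd for the talls alone would leave the bias concentrated there.

Settle the labels first.

1. Search your stored checks for at least two with a history of low readings after shock, such as Hartog and Janz. Go by phenotype records or a pilot, because neither genotyping nor expression data will pick them out.

2. Make sure you have treated and untreated replicates of these, of Halberd, and of susceptible tall and semi-dwarf checks, all from the same run. If not, regrow them with the population at maxima of 25–30°C, cool the treated sets alike from about 28 days after anthesis, and record the fall in temperature.

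3. Read untreated Halberd as background and treated Halberd as a measure of induction strength, excluding both from the threshold. Findings differ between labs, and this comparison tells you what happened in yours.

4. Require the negatives to have barely moved with treatment and the treated susceptibles to be distinctly higher. A run that fails either condition needs repeating.

5. From the treated negatives, calculate C = mean(log OD) + 3 × SD(log OD), and code lines at or below C as resistant. Validate this convention locally, and retest talls just over C, since semi-dwarf negatives can be demanding.

6. Regrow lines that have failed only in summer without a shock, using 22–23°C days and 15°C nights, and flag any that change class.

Now divide the number of resistant lines carrying the favorable allele by all lines carrying it. Report that proportion with the screening conditions, both overall and by height class.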